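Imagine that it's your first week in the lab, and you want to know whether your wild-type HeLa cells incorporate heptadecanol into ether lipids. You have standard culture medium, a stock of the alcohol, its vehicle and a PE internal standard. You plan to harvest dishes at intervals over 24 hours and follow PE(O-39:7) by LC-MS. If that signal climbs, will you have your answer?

Yes, you will. Let's think about when you would need more, and then see why today is simple.

The choice of marker matters once you supplement cells with fatty acid or try to rescue a defect. Feed palmitate to wild-type HeLa cells and their ether PC labeling goes down a lot, while their ether PE labeling goes down a little. Feed it to HSD17B4 knockouts and PE labeling comes almost all the way back, while PC labeling stays where it started. In that kind of work you report each class, you call PE recovery a rescue of ether PE, and you don't let PC speak for the pathway.

Now look at what's in your dishes. You have normal cells, standard medium and the label, which is a fatty alcohol. You haven't added a fatty acid, and there's no defect to repair. Under these conditions both PE(O-39:7) and PC(O-37:4) rise with time, so either one tells you that the label is going in. You have the PE standard, so use PE.

First, plate replicate dishes for every harvest, including time zero. Give half of them 40 µM heptadecanol and the others vehicle. At each time, wash and collect both sets, keep some material for measuring protein, and extract the rest with your internal standard added. Run the extracts and integrate the PE(O-39:7) peak.

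Next comes the arithmetic. Divide that area by the standard's area, and then by protein. Take away the value for the matching vehicle dishes, because whatever appears there didn't come from your label. Finally, plot what remains against time.

When that curve rises clearly above zero, write in your notebook that the cells incorporate heptadecanol, and move on to your next experiment.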